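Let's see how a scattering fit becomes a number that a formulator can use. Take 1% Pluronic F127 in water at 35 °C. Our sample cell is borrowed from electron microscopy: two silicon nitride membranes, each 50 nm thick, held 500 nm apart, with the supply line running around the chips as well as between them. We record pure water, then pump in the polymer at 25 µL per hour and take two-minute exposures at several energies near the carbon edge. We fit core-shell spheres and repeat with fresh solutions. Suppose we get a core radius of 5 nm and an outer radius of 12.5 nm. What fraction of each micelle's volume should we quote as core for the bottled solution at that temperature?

We should quote about 6% core by volume. Volume scales with the cube of the radius, so the fraction is (5/12.5)³ = 0.064. The remaining 94% is the corona of poly(ethylene oxide) and the water it holds.

Before applying this to the bottle, we might ask whether pumping through a 500 nm gap distorts the micelles. That would require shear fast enough to compete with their relaxation, which takes roughly microseconds, implying rates of around 100,000 per second. We could approach that by forcing the whole flow between the membranes, but our line also runs around the chips. Flow through a slit at a given pressure scales with the cube of its height, so a bypass even 50 µm deep carries roughly a million times more per unit width. The liquid in the beam is therefore almost still, and its micelles have their resting shape.

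For 1% F127 at 35 °C, we give the formulator a core fraction of about 6% of the hydrated micelle.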